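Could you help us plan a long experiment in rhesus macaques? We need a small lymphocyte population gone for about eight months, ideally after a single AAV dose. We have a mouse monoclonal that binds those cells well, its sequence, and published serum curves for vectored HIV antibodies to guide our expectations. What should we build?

Those curves come from unusually mutated antibodies, and heavy mutation correlates with the anti-drug responses that cut expression short. They can greatly overstate your risk, so pilot unchanged mouse variable domains first. Put them on rhesus IgG1 with half-life-extending LS substitutions, include three miR-142 target sites in the 3′ untranslated region, and give AAV9 intramuscularly to seronegative animals without immunosuppression. Depletion can last months. Evidence is limited to one antibody in SIV-infected animals, so verify durability. Consider framework grafting or immunosuppression if anti-drug antibodies rise while serum antibody collapses and targets return.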